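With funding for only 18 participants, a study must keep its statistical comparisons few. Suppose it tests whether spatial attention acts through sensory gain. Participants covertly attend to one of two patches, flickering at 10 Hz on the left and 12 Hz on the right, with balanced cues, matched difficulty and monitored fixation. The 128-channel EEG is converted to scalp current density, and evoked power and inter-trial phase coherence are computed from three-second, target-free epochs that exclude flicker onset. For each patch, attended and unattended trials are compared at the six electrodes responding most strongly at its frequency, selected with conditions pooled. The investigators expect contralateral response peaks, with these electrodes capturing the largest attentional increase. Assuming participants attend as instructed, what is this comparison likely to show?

Each patch should drive a steady-state response at its own frequency, strongest over contralateral posterior cortex. Three-second epochs give a resolution of one-third of a hertz, which separates 10 from 12 Hz comfortably. Excluding onsets and targets removes the main transients, monitoring fixation controls retinal position, and pooling balanced conditions avoids building an attention effect into the electrode selection.

Both frequencies lie in the alpha band, however, and attention tends to lower ongoing alpha contralateral to the attended patch while raising it ipsilaterally. This could reverse an effect measured in total power. Evoked power is computed after averaging trials, which suppresses activity that is not phase-locked, so a reversal is much less likely. Phase coherence should rise with either a stronger driven response or weaker background alpha. Both measures are therefore expected to increase, although coherence alone cannot establish gain.

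The remaining assumption is that the strongest response marks the largest increase. That would follow if attention multiplied every contributing source by the same factor. Yet flicker responses are dominated by early visual cortex, where attentional modulation is relatively weak, whereas later areas are more strongly modulated and respond more bilaterally. Scalp current density sharpens the separation between sources, making six peak electrodes less likely to pick up modulation elsewhere. In addition, any alpha that survives averaging or locks to the flicker would subtract from the increase contralaterally and add to it ipsilaterally. Pooled selection protects against circularity, but does nothing to make the response map and the difference map coincide.

The likely result is thus clear contralateral response peaks with a modest attentional increase in evoked power and phase coherence, which 18 participants may or may not suffice to detect. The largest increase may well lie outside the selected electrodes, plausibly towards more lateral or even ipsilateral sites. The six-electrode comparison should be kept as a test of modulation at the response peak, with a descriptive whole-scalp difference map to show where the increase is greatest without adding statistical tests.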